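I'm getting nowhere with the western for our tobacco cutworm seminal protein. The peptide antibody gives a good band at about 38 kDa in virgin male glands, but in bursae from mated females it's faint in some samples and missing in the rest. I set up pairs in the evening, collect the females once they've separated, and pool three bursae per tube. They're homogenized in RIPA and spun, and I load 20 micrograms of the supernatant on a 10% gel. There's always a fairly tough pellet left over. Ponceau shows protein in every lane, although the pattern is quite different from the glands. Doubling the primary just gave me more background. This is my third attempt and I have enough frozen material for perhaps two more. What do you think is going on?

My best bet is that your protein is in that tough pellet. It will contain the spermatophores, which RIPA dissolves poorly, so your supernatant is probably mostly female protein. That would explain the patchy signal and fit the different Ponceau pattern.

Use any saved pellets, or just one tube of material. Grind the pellet thoroughly in 2 to 4% SDS with 100 mM DTT, heat at 95 °C for 10 minutes and sonicate. If it resists, try 8 M urea with SDS and DTT at room temperature. Run equal proportions of pellet extract and supernatant beside the gland control, at your original antibody dilution.

The next possibility is cleavage during or after transfer, which could destroy your single epitope or leave it on a fragment that runs off a 10% gel. Cover that in the same attempt with a 4 to 20% gel and a 0.2 micron membrane, keeping the dye front on. A 38 kDa band in the pellet means extraction was the problem, whereas smaller bands suggest processing.

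If both fractions are blank, set up fresh pairs and freeze females within minutes of separation, since variable delays allow variable digestion. Confirm that each contains a spermatophore, then grind it straight into hot sample buffer to avoid dilution by bursal tissue. Even these may show only fragments, as the male can supply the protease himself. Should that fail too, try mass spectrometry or an antibody to another region.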